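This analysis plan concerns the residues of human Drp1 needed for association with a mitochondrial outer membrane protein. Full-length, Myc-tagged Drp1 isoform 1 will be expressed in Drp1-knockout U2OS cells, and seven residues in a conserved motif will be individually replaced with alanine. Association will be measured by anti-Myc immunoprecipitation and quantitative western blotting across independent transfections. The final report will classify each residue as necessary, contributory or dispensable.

Because substitutions could reduce association by raising inhibitory S637 phosphorylation, wild type and every mutant will also be tested with S637A, totalling sixteen constructs. Partner and phospho-S637 signals will be divided by precipitated Drp1. Singles will be referenced to wild type, and doubles to S637A alone.

Increased phosphorylation with full recovery in the double will be scored as dispensable and probably regulatory. Partial recovery will be scored as possibly contributory. A residue will be classed as necessary only if association is lost on both backgrounds and misfolding has been excluded.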